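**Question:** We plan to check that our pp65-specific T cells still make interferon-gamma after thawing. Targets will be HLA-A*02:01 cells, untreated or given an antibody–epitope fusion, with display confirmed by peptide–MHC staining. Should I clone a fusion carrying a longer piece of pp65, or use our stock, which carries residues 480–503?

**Best answer:** Your stock could generate signal without entering cells, and that misleads whenever signal is assigned to one compartment. Microscopists meet this when a deep focus makes internal receptors count as surface ones.

A fusion ending at the epitope's final anchor, residue 503, loads surface MHC-I from outside and so falsely reports cytosolic delivery. Measuring delivery would call for about 480–516, whose native tail blocks that loading and is long enough to be processed.

But you are asking only whether the T cells respond to displayed epitope. Staining will confirm that it is there, and its route cannot change your answer. Use the stock, and compare interferon-gamma between treated and untreated targets.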